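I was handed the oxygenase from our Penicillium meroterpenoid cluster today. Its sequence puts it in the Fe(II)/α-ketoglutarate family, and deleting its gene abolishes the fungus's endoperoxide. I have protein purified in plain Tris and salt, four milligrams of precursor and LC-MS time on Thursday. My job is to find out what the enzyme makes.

I should leave iron out of the main reaction and let the copurified metal do the work. Our usual supplement would leave free Fe(II), which could open the peroxide and give me an isomer of identical mass. I might then solve the wrong structure.

Only a comparison tube gets 100 µM FeSO₄. I'll quench both without acid and overlay the chromatograms. If iron swaps the peak for another at that mass, I'll isolate the original. The precedent is thin, so I'll also see whether Fe(II) and ascorbate convert it without enzyme.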